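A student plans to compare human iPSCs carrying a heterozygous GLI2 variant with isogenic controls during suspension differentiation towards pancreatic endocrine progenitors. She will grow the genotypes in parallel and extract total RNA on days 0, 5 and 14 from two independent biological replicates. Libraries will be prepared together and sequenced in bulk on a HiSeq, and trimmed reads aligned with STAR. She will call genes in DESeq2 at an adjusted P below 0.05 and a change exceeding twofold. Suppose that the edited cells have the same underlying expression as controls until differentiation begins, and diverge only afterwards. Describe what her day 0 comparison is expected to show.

At day 0, differentiation has not begun, so under the stated supposition the true difference between genotypes is zero for every gene. The measured counts will still differ through culture variation and sampling, and the question is whether that noise could pass her thresholds.

One concern is the number of genes tested. Among roughly 15,000 to 20,000 expressed genes, several hundred could have unadjusted P values below 0.05. However, the Benjamini–Hochberg adjustment accounts for this. When every null hypothesis is true and the tests are well calibrated, the chance of obtaining any discovery is about 5% or less. It does not mean that 5% of genes will be called. The twofold requirement restricts the list further.

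A second concern is that two replicates give uncertain variance estimates. DESeq2 stabilises these by sharing information across genes, although an unusually variable gene can still slip through, and its automatic outlier filtering does not operate with so few replicates. This could produce a handful of calls, but is unlikely to produce a substantial signature.

A clonal or handling difference could generate a longer list, but it would have to shift both replicates of one genotype consistently by more than twofold. Baseline clonal differences are excluded by the supposition, while parallel culture and joint library preparation make a technical shift of that size unlikely.

Her day 0 comparison should therefore show no differentially expressed genes, or at most a few sporadic ones. The MA plot should centre on zero, with wider scatter at low counts, and the volcano plot should have essentially nothing beyond both cutoffs. In a PCA of the whole time course, the day 0 samples of both genotypes should cluster together, with any genotype separation emerging at day 5 or 14.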